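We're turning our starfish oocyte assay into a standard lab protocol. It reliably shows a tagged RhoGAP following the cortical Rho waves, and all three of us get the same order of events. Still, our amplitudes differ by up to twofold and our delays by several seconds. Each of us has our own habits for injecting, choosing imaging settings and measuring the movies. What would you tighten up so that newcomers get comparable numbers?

I'd standardize the measurement first, since background subtraction and region size alone can change amplitude twofold. Have all three of you analyze the same six movies. Any disagreement comes from analysis. Then image the same oocytes with each person's settings to isolate acquisition effects. What remains is probably injection or biology.

I'd write these into the protocol:

1. Use one analysis script. Subtract background measured in uninjected oocytes, correct bleaching, and measure fixed boxes about 2 to 3 µm wide, since large regions flatten traveling waves. Define amplitude as peak minus trough, divided by the mean. Get delay by cross-correlation over at least five cycles, interpolating the peak between frames.

2. Control expression. Share single-use mRNA aliquots, calibrate injections by droplet diameter in oil to about 1% of oocyte volume, and fix the incubation time. Titrate to the lowest usable dose and set an acceptable brightness range for both channels, because extra GAP alters the waves and excess reporter competes for active Rho. Fix the Ect2 dose too, if you use it.

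3. Save one imaging preset. Include objective, measured laser power, exposure, gain and depth below the surface. Aim for a frame every 2 to 4 seconds. Acquire channels simultaneously with bleed-through correction, or fix their order and correct for the time offset. Swapping channels taken two seconds apart shifts the apparent delay by four.

4. Fix temperature and stage. Hold the chamber within half a degree of your usual temperature and record in a set window after a landmark such as germinal vesicle breakdown. Report delay both in seconds and as a fraction of the period.

5. Include two controls. The Rho reporter in both colors should give zero delay, and an inert membrane marker shows how much amplitude comes from cortical movement.

Use about ten oocytes from each of three females per condition. Keep those first six movies as a training set, and have newcomers match your agreed values before collecting data.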